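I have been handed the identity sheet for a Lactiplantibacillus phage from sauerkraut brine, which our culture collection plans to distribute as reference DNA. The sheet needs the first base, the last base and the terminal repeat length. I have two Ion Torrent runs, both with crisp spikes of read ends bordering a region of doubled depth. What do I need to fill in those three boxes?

Reads can only show DNA that reached the library. Missing tips would move my spikes and depth borders inward together, in both runs. Either true end could be roughly 75 bp further out, though that figure is thinly supported and is no upper limit. I will enter approximate positions and a likely minimum length. Then I will order run-off Sanger reads on virion DNA, priming outward from 150–250 bp inside each spike. Each terminus is the base before the extra A where the signal drops by about half.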